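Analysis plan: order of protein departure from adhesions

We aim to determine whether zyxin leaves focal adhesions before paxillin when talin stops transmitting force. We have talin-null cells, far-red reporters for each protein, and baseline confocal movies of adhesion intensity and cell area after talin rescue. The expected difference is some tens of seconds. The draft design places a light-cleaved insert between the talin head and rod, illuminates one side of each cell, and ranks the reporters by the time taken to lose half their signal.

The ranking is meaningful only if talin disconnects promptly, so we will replace the cleavable insert. PhoCl and PhoCl2c cannot be presumed to come apart quickly under tension, and prolonged intense 405 nm exposure can itself retract adhesions. Departure curves could then reflect injury.

We will split talin-1 after residue 447 and coexpress head–mCherry–AsLOV2(V416L) with Zdk2–YPet–rod, plus one reporter per cell. V416L is specified because links can reform between pulses, and its slow rebinding gives the most dependable disruption. Wild type may leave some cells spread, and I427T rebinds too quickly.

The pair should carry the baseline load. Dark survival over a loading time t is exp(−t/lifetime), with lifetimes for the unmodified pair of roughly 170 seconds at 11 pN and 75 seconds at 16 pN. About two thirds of links would therefore outlast 30 seconds at the higher force. Sustained loads near 20 pN may be too much, so we will require rescue in darkness by both chains together and by neither alone.

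The chains will be imaged at 514 and 561 nm, with no 488 nm exposure. Stimulation will consist of repeated 458 nm pulses, initially near 3 mW/cm² with four scan iterations. Control cells carrying light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E) will receive identical light. Weak responses will prompt shorter intervals, within exposures that leave controls unchanged.

Before analyzing reporters, we will confirm that the rod moves inward, the head stays behind and unlit adhesions persist. Cell area will be expressed relative to baseline, and nonresponding cells will be counted and reported.

Time zero will be the onset of color separation. We will subtract background, normalize each reporter to its baseline and compare half-loss times across independent cultures. Because collapse can begin within tens of seconds, losses that coincide with edge retraction will be flagged. Differences smaller than the uncertainty in release time will be reported as unresolved.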